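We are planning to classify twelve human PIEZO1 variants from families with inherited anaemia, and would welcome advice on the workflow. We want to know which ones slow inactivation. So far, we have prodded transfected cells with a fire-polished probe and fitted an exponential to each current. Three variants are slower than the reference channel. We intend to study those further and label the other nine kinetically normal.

Make pressure clamp your primary assay for all twelve. Your screen can discard real defects, because force ebbs under a fixed probe and probably closes even channels that barely inactivate. Larger samples will not rescue those variants.

Record cell-attached patches at −60 mV with potassium-rich bath solution. Build a pressure-response curve using half-second steps, 5 mmHg apart, down to −80 mmHg. Rest ten seconds between steps and precondition each for a second at +5 mmHg. At three pressures near the plateau, calculate peak current over remaining current, average, and test against the reference channel.

Because patches also adapt, compare responses to −60 mmHg with and without an immediately preceding half-second at −20 mmHg. Expect the reference to lose about half, and impaired variants much less. Confirm with six-pulse trains, where normal peaks dwindle.

Reserve the normal label for variants matching in both decay and availability, and specify the stimulus. Published experience is uneven, so run a known slow variant through both assays to see how much your probe conceals.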